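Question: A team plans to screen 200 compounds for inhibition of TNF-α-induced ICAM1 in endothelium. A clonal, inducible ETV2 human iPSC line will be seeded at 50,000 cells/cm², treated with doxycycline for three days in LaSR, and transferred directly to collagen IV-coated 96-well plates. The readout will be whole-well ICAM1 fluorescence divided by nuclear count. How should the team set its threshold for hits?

Model answer: Dividing by nuclei treats every cell as the target type, although identity here comes from an unverified forced conversion. Such conversions can be far from complete in some media, even with an intact transgene. The signal per cell then reflects the population's makeup as well as its response.

Sparse cultures in LaSR may be mostly non-endothelial. The control response would misrepresent endothelium, and a compound that merely shifts the proportions of cells could score as a hit. No threshold repairs that.

The induction medium must be settled first. CD31+CD144+ purity can be about 30% in LaSR, 80% in mTeSR and over 90% in plain DMEM/F12, where adding insulin lowers it. The effect is unexplained and isn't seen consistently across labs, so the team should compare media by day 3 flow cytometry.

Unless that check disagrees, they should seed 100,000–300,000 cells/cm² and induce the nearly confluent layer in insulin-free DMEM/F12 with only 1 µg/mL doxycycline. Lost cells can be replaced afterward by expansion in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. A cutoff, such as three standard deviations below stimulated vehicle controls, should be set only on batches confirmed to be at least 95% endothelial.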